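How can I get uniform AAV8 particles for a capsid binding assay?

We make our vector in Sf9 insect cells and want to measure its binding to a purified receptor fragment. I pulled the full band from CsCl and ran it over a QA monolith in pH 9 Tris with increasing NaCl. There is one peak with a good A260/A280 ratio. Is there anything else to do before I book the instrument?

Yes, rerun it with 10 mM MgCl₂ in both mobile phases. Full capsids with the VP1 N-terminus sticking out share the normal CsCl band and mostly hide under the main peak when magnesium is absent. With it, they elute separately afterward. Don't settle for the usual 2 mM, which is unproven for AAV8.

Keep the main peak and neutralize it quickly. The late particles may transduce less well, and differ chiefly in exposure, with little added deamidation. Your insect-cell material could behave differently, so check undenatured fractions with a VP1-unique-region antibody.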